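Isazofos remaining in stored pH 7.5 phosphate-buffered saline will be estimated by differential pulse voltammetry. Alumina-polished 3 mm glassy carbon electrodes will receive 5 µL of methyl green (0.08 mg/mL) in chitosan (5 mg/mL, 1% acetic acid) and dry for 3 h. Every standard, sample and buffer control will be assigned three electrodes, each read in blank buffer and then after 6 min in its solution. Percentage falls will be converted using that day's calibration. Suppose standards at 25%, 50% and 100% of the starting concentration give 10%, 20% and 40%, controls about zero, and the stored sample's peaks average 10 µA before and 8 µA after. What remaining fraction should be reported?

The remaining fraction will be reported as about 50%. The sample's peak falls from 10 to 8 µA, a 20% drop. The standards lie on a straight line through zero, and a 20% drop matches the standard at half the starting concentration.

Drop-cast films do vary in dye loading, but to change this answer they would have to differ systematically in fractional response between the sample and standard electrodes. Each electrode is compared with its own blank reading, so differences in absolute current largely cancel: a film starting at 12 µA and falling to 9.6 µA gives the same 20%. Same-day calibration takes care of shifts between preparation days, and three electrodes per solution average the remaining variation and show its size. The proportional standards also argue against large film effects, while the near-zero controls show that soaking and rereading do not themselves lower the peak.

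The result will be entered as 0.50 of the starting isazofos, with the spread of the three individual electrode estimates alongside it.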